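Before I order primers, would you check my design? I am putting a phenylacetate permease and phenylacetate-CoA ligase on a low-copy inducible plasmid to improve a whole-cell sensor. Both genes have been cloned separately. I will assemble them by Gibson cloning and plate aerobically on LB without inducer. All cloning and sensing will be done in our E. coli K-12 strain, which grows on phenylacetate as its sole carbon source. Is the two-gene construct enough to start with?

Your strain's growth on phenylacetate is the useful detail. E. coli degrades that acid through phenylacetyl-CoA, so your host already has a working route that consumes the ligase's product and returns the CoA. Go ahead with the two-gene construct.

Pairing a transporter with a CoA-activating enzyme can cause trouble when the thioester is a dead end, as benzoyl-CoA is in E. coli. There, promoter leak and traces of substrate in rich medium appear sufficient to tie up CoA, and adding a consuming enzyme can make the plasmid recoverable. Your product is a normal metabolite that induces its own degradation pathway, so an extra consumer has no evident job to do.

I would follow the ordinary procedure.

1. Design unique overlaps of about 20 to 40 bases, keeping a ribosome binding site ahead of each gene.
2. Amplify the inserts and backbone with a proofreading polymerase. Remove template plasmid with DpnI, check the sizes on a gel, and purify the fragments.
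3. Assemble with roughly a twofold molar excess of each insert at 50 °C for up to an hour.
4. Transform the strain you described and plate on selective LB without inducer. Include a backbone-only control to judge background.
5. Screen a handful of colonies by PCR, and sequence the whole plasmid from two or three positives.
6. Confirm added ligase activity in extracts against an empty-vector control. Then compare sensor responses across phenylacetate concentrations, with and without inducer, against a construct lacking the added permease. These controls matter because the host has uptake and activation of its own.

If the first attempt yields few clones, check fragment quality, overlaps and cell competence as you normally would. When you begin sensing experiments, raise the inducer gradually, since heavy expression of a membrane protein can slow growth. You can order the primers for the design as it stands.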